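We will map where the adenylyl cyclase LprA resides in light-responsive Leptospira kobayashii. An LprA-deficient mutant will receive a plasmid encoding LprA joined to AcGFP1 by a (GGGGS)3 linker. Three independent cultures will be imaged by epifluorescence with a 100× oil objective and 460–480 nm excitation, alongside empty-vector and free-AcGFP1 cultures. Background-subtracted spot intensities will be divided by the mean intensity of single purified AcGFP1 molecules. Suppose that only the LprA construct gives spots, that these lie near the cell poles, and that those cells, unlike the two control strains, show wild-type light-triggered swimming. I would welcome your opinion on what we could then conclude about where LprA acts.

Let's first ask whether we are looking at a working protein. AcGFP1 adds about 27 kDa and could obstruct catalysis or targeting, even with a flexible linker. But the fusion is the only source of LprA in this mutant, and it restores wild-type light-triggered swimming while neither control does. Serious interference would have spoiled that rescue. Cleavage could in principle release active, untagged LprA, but the freed fluorophore should behave like our free-AcGFP1 control, so it wouldn't explain the spots.

Next, could plasmid expression produce inactive polar aggregates while a faint, dispersed pool does the work? We would need the fusion to misfold or accumulate substantially while leaving the response normal. That is possible, but nothing here points to it. AcGFP1 is monomeric and makes no spots alone, and our single-molecule calibration gives a rough count per spot, which would expose very large deposits. The location also makes physical sense, because Leptospira has a flagellar motor near each end, and cAMP made there would reach it quickly.

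So we can conclude that a functional LprA fusion concentrates near the cell poles, and that this is the likeliest place for LprA to act in the light response. That fits local cAMP signalling to the flagellar motors. We should describe it as localization under blue illumination, with approximate molecule counts. Direct contact with the motor, or a strict requirement for polar positioning, would be further claims needing their own experiments.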